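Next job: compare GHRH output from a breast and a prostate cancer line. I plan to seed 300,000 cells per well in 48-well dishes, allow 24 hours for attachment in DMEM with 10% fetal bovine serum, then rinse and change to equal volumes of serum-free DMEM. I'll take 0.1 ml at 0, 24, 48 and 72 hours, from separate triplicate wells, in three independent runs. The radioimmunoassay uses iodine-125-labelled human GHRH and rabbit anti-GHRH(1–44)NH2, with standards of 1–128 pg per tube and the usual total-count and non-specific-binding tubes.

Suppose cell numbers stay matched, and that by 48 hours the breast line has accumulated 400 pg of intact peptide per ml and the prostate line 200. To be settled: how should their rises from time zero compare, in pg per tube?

Let's convert to what goes into the tube. With 0.1 ml assayed directly, 400 pg per ml gives 40 pg and 200 pg per ml gives 20 pg. Both sit comfortably within the 1–128 pg standards, and sampling separate wells means earlier withdrawals do not change the volume.

Could the medium itself look like hormone? In a competitive assay, anything that reduces tracer binding reads as GHRH, and the non-specific-binding tubes would not reveal that. However, we have rinsed away the serum, both lines receive the same defined medium, and we subtract a time-zero reading. A constant background largely cancels. Making the standards with 0.1 ml of DMEM per tube also covers any change in the curve's slope.

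What time zero cannot remove is something that develops during culture, such as acidity or released proteases that damage the tracer. To erase the difference, this would need to mimic about 20 pg per tube in the prostate samples alone. With matched cell numbers and dilution into buffered assay mixture, we have no particular reason to expect that much. Parallel dilution and spike recovery in 48-hour medium would check it easily.

So, with essentially no peptide present just after the medium change, we expect rises of about 40 pg per tube for the breast line and 20 pg for the prostate line. That is a difference of 20 pg per tube, or twofold greater net accumulation by the breast line.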